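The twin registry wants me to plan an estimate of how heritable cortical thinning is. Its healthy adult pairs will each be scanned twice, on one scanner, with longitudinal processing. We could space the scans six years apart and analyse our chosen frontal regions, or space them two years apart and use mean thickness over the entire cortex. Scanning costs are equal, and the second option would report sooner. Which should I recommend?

The quicker design asks breadth of measurement to stand in for length of observation. Those act differently. Waiting reduces the error in a rate while leaving steady differences in rate untouched. Combining locations reduces error too, but erases part of what makes individuals differ, because locations don't change in lockstep.

For twins, those individual differences are the very thing being apportioned, and independent measurement error gets counted as unshared environment. If I trusted the global mean to make up for the short interval, I could report thinning as barely heritable when it was merely badly measured.

Theory alone doesn't say how much averaging buys, but in healthy adults the answer is little. True slope variance falls roughly in step with error, leaving the mean at or just above a typical region's reliability. Going from two years to six, by contrast, divides the error variance of a slope by nine.

I'll recommend six years. To support that, I'll get slope variance, S, from adults with at least four scans across more than four years, and error variance, E, from rescans on separate days. Then I'll compare each frontal region's S/(S + E/18) with the mean's S/(S + E/2), swapping among several source cohorts because regional standings vary so much.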